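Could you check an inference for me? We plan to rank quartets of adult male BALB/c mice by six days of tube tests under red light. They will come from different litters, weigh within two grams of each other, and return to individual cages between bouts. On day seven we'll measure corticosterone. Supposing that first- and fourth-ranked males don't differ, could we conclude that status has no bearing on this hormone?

Most people would ask whether the bigger mouse simply shoves harder, but your weight matching covers that. I'm more concerned that the measurement is these animals' only contact. A short contest can read out an existing relationship, yet may be too slight to create one. It still produces winners, so you get a ranking whether or not anything lasting lies behind it.

Singly housed C57BL/6J strangers that meet only in the tube can keep swapping places for a week, probably because they get too little territorial interaction. Results are mixed across labs, and for BALB/c this is only a suspicion. If it applies, your top male might have come third a day later. Such labels would blur a real hormonal difference, so a null result couldn't show that status is irrelevant.

Rather than count on the tube to settle ranks, pilot home-cage encounters first. Let every pair meet once in each member's cage for 30 to 60 minutes, making twelve encounters over about six days. Record each male's share of the pair's defensive time. In C57BL/6J, a larger share predicts lower rank, whereas attacks and weight in matched groups don't. Then run two tube round robins daily for at least seven days, alongside a time-matched tube-only group to see whether the encounters help your strain. Compare repeat wins with coin-flip simulations, and sample hormone only once ranks have held for four round robins.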